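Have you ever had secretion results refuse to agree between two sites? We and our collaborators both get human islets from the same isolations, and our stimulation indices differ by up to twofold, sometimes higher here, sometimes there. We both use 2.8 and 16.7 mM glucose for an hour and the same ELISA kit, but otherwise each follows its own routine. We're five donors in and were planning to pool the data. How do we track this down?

Disagreement like this is well known with human islets. Because it changes direction, my best bet is variable handling and a noisy basal measurement, rather than a fixed calibration difference. Basal release of 1% instead of 0.5% of content halves the index with no change in stimulated secretion.

Start by exchanging raw low and high glucose values for all five donors, along with transit and culture times. If the gap is mostly basal, look at recovery time, washing, preincubation and readings near the bottom of the ELISA curve. If replicates within a site differ nearly as much as the sites do, suspect too few islets, uneven sizes or losses during buffer changes. If the lower index follows the longer or rougher journey, suspect shipping.

Next, swap frozen aliquots of about a dozen supernatants spanning both glucose levels, and have each site dilute and assay them as usual. This needs no new donor. Disagreement points to dilution, standards or curve fitting, while agreement puts the problem before the ELISA.

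Then agree on one protocol. I'd rest islets overnight in the same medium and test on the same day after isolation, using four or five replicates of 15 to 20 size-matched islets. Use Krebs buffer with 0.1% BSA at pH 7.4 and 37°C, preincubate for an hour at 2.8 mM, and match volumes and washes. Count islets at the end and measure insulin content. Film each other's runs, since the differences that matter often never get written down. If two more donors still disagree, have both operators test one shipment side by side, which separates technique from transport.

Keep your existing data, but don't pool them as ten independent observations. Analyze log secretion with glucose, site and their interaction as fixed effects and donor as a random effect, and show both sites' values. If the indices never converge, compare treatments with each site's own controls and combine those effects, or run all secretion assays at one site.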